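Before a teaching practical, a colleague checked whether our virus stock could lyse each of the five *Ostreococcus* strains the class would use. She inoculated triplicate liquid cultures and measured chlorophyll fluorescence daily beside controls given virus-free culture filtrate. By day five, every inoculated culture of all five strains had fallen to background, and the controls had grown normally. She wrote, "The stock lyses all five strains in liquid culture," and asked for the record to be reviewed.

Her conclusion stands. A liquid screen can understate host range when surviving strains are written off as resistant, since some of those might be cleared in soft agarose. That risk concerns negative results, and she has none. Every strain collapsed while its control grew, so there is no overlooked host in this panel for a plate to uncover. Her sentence also states the conditions under which she saw lysis. Adding plates would not alter that answer. Approve the record as written and prepare the practical with these five strains.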